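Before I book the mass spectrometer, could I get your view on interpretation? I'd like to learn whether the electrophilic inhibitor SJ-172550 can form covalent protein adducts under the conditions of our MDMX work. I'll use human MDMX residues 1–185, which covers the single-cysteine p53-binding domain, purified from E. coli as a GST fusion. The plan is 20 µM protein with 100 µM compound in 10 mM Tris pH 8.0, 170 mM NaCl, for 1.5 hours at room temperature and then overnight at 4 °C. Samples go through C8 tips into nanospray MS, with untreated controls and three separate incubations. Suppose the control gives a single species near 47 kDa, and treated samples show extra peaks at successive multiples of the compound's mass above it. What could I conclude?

C8 cleanup and elution in acidic organic solvent unfold the protein and remove most noncovalently bound compound, so mass that stays attached through nanospray is good evidence of a covalent bond. Your 47 kDa species fits GST, about 26 kDa, plus the MDMX fragment, about 21 kDa. Steps of the compound's full mass would fit Michael addition, with nothing lost as a leaving group.

Could those additions all be on GST? They could, since it has several cysteines of its own, and multiple additions can't all sit on the binding domain's single cysteine. That would matter if you were assigning a site or explaining how MDMX is inhibited. But you're asking whether this compound can form protein adducts under these conditions, and an adduct on GST answers that just as well.

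So if the ladder appears in all three incubations and is absent from the controls, conclude that SJ-172550 covalently modifies protein in this buffer at these concentrations and times, with more than one addition per fusion molecule. I'd book the instrument.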